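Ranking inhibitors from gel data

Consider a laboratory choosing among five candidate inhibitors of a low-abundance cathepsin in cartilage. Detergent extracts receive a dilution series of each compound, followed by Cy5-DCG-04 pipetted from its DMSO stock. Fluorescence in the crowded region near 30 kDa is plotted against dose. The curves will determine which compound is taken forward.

The probe went straight from DMSO into extract, so it was added as an ethyl ester. With scarce targets, this form can label mostly unrelated proteins, and overlapping background makes effective inhibitors look incomplete. Before ranking compounds, generate the free acid in 10 mM NaOH and 10% DMSO for one hour, then repeat the series with 1 µM fresh probe at pH 5.5 with DTT. Fit only signal that E-64 blocks. Evidence for better specificity is qualitative, so first compare both forms, with and without E-64, on one gel.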